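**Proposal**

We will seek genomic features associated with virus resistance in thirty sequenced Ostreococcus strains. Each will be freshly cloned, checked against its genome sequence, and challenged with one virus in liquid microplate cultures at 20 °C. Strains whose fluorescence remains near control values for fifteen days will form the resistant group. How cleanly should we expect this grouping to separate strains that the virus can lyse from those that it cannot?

**Review**

Mixed or mislabelled cultures are the usual concern in such work, but cloning and sequence checks address that.

My reservation is that a class defined by no response in one assay is being treated as a biological type. Such a class can collect both true non-responders and those that respond only under other conditions, and every later analysis inherits the mixture.

I would expect the susceptible group to be sound and the resistant group to be doubtful. Ostreococcus strains that persist in liquid can be cleared by the same virus in soft agarose. Including them could blur a real association, or attach "resistance" to a feature of strains that the virus can kill. The cause is unresolved, and there is no correction factor.

Please phenotype all thirty in both formats, since lysis occasionally appears in liquid alone. Use common starters, lysate, light and temperature, adding duplicate 3 µl spots on 0.15% agarose lawns scored at seven days. Retest discordant strains with a dilution series. Then analyse plate and liquid lysis as separate traits, keeping assay-dependent strains apart from those with no detected lysis.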